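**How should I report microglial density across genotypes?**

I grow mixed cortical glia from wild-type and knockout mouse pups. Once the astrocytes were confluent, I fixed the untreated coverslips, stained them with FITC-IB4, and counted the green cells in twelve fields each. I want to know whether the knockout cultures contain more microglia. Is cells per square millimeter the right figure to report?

**Best answer:** Recount with an Iba1 or CD11b antibody before reporting any density. Stain sister coverslips, count every nucleus inside an antibody-positive cell body, and divide by the area imaged. Keep IB4 for the round subset. It lights up round, activated microglia, but branched ones can blend into the astrocytes, so a knockout that merely rounds cells up could appear to have more of them. The evidence is qualitative and comes from rat cultures, so double-stain untreated coverslips of both genotypes and see what share of antibody-positive cells the lectin finds.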